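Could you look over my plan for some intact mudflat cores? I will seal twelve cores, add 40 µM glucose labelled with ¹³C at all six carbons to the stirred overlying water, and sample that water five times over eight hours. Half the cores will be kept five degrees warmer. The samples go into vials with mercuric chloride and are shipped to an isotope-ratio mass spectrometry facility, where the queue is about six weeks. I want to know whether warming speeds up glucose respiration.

A slope fitted straight to the facility's numbers could count six weeks of respiration in the vials as respiration in your cores. Mercury does not always stop sediment microbes, and survivors can consume leftover glucose. Inflated early vials flatten the slope, while inflated late ones steepen it.

At every sampling, including zero, take 5 ml. Freeze 2 ml immediately, unpoisoned, at −20 °C. Seal 3 ml in a nitrogen-flushed, gas-tight vial with at least 50 µl of saturated mercuric chloride. Measure labelled and unlabelled glucose in the frozen portions by gas chromatography–mass spectrometry.

From each vial's dissolved inorganic carbon (DIC), calculate E = [DIC] × (¹³C atom fraction − natural atom fraction). E cannot exceed six times the fall in labelled glucose since time zero. Exclude and report vials that overshoot by more than the combined measurement error, then fit your rates, allowing for withdrawals and native glucose.

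Small failures can pass, because some glucose enters biomass or the sediment. No dose is known to work everywhere, so first spike poisoned core water with label and compare immediate readings with six-week readings.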